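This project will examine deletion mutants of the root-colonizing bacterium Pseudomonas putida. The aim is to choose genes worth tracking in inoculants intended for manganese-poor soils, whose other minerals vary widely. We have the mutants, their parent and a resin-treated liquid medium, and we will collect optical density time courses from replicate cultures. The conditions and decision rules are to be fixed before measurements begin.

**Conditions.** The primary condition will lack added manganese, iron and zinc, while retaining 1 mM MgCl₂ and 100 µM CaCl₂. Overnight precultures will use this medium and be diluted 1:100. Comparison arms will receive each omitted metal individually at 1 µM, or all three. We reject a manganese-only dropout because even 1 µM iron can hide relevant mutants.

**Pilot.** If the parent scarcely grows, we will adopt the minimum workable supplement, checking that a known sensitive mutant, if available, stays impaired.

**Outcome.** For each arm, R will equal blank-corrected mutant density divided by parent density, read before the plateau.

**Decision rule.** A gene advances if R is below one in the primary condition and approaches one with manganese. Recovery with iron will not exclude it. Masking has little evidence across species, so we will report the iron arm separately.

**Confirmation.** Depleting several metals leaves specificity unresolved. We will attribute a defect to manganese only if it worsens in an importer-deficient background, judged against that background's own parent. Hits will also be retested across carbon sources and under oxidative stress.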